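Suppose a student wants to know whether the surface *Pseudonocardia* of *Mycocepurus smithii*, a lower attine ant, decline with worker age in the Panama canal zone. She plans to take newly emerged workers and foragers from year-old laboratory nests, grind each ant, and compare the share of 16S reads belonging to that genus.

**1. Would plentiful *Pseudonocardia* reads show that the bacterium is on the surface?**

No. Lower attines in this region consistently hold it in the gut, with little or none on the chest plates. Gut and plate forms are so alike that they group together at 97% 16S similarity. An apparent age effect could therefore be entirely internal.

**2. Would dissecting her laboratory ants solve the problem?**

It would locate the bacteria, but only for captive ants. In another fungus farmer, *Mycetomoellerius zeteki*, captive workers' plates can carry *Amycolatopsis* not seen on wild plates. Nobody has pinned down how quickly such differences appear, so she cannot assume that younger laboratory nests are safe.

**3. What should she do instead?**

She should preserve both age groups at wild nests, then sequence plates and guts as separate samples, including blanks and skipping culture. A negative plate could miss sparse cells or growth elsewhere on the body. She should test for an age effect on the field plates and report the gut results separately.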